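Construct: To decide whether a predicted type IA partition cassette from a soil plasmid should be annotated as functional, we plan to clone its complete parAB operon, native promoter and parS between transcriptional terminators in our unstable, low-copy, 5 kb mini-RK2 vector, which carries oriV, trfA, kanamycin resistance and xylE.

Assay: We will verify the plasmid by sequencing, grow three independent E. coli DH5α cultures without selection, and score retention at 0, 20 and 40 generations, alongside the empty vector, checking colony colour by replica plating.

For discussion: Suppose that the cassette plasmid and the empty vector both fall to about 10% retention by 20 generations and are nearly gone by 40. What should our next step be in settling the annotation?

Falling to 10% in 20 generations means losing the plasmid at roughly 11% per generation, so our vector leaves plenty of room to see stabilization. Retention is a net result, however, so we need to ask whether the cassette could be helping and harming the plasmid at once. ParB proteins of this class spread outward from parS, sometimes for kilobases, and can silence the genes they cover. Everything on our small vector could be within reach, including trfA, which it needs to replicate. A sound partition system might thus distribute copies better while leaving fewer to distribute. Our terminators only block transcription, and a spacer might simply be crossed.

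A protein bound tightly on either side offers a physical barrier. Our next step should be to place the operon and parS between two strong lac operators, leaving all vector genes outside. Because a barrier works only while occupied, we should supply abundant LacI from lacIq on the plasmid and omit lac inducers. We would then repeat the DH5α assay against an empty vector carrying the same additions. Improved retention would justify calling the cassette functional. Until then, the negative may be false, and the annotation stays as predicted.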